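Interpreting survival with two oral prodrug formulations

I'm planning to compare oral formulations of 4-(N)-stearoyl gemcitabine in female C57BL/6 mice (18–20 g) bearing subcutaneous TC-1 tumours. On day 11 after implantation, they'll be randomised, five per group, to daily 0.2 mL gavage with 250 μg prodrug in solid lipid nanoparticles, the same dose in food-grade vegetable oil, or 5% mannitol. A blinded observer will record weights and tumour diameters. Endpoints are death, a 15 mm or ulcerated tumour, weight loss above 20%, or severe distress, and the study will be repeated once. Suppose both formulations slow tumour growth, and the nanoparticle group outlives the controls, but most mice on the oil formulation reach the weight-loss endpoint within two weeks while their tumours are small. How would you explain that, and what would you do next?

I picture an intestinal crypt cell, dividing about twice daily and meeting roughly 13 mg/kg of prodrug every day without a recovery break. Digested oil carries the prodrug into bile micelles, potentially prolonging mucosal exposure or changing absorption, while solid particles may release it differently. If crypt renewal fails, the mouse loses weight even as its tumour responds.

Could oil alone do this? The 0.2 mL dose is about 10 mL/kg and supplies roughly 15% of daily calories. That is a generous volume and could loosen stools or displace food, but it should rarely cause 20% weight loss. Aspiration could harm an occasional mouse, but would probably cause respiratory signs and is unlikely to affect most. Small tumours make cancer cachexia a poor explanation.

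My reading is formulation-dependent drug toxicity, probably intestinal and possibly involving marrow, so the oil group's poor survival reflects intolerance despite antitumour activity. Before repeating that regimen, I would run a small tolerability study with oil alone and lower or less frequent prodrug doses in oil, checking dose uniformity and using earlier stopping criteria. Food intake, blood counts, gut and lung histology, and drug levels would locate the injury and show whether nanoparticles are safer at comparable exposure.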